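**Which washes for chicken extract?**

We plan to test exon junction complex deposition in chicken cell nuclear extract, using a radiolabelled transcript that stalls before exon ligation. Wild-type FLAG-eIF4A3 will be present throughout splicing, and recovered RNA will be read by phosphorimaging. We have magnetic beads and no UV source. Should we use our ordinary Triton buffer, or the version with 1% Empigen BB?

**Best answer**

Endogenous RNA won't confuse the readout, because only your transcript is labelled.

The real issue is whether to reject a reagent because it ought to destroy the thing being measured. Enough often survives to make that a mistake. Alkali unpairs DNA, yet some alkaline bacterial extracts work, after clean-up, in sequencing preparations that need paired strands. The reason is unknown.

For you, the suspect reagent is Empigen. Avoiding it would probably preserve eIF4A3's attachment to stalled spliceosomes, giving a band even without deposition.

I'd pilot the Empigen version. The human eIF4A3–MAGOH–Y14 complex, once clamped on RNA, tolerates it without crosslinking. Even Y14, which has only an indirect hold, recovers mRNA, whereas loose eIF4A3 association disappears. Chicken needs verifying, so compare both buffers, keeping 1% Empigen present from binding through the last wash. Normally spliced mRNA should come down in both, also with a Y14 bait. A stalled control with a 15-nucleotide first exon should vanish in Empigen. If so, resistant recovery of your transcript indicates deposition.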